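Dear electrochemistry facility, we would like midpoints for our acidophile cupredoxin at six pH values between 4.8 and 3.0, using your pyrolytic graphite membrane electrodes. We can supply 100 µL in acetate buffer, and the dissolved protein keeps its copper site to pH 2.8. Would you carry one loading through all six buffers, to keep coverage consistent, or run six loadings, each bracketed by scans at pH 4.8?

Thank you for the details. Carrying one sample throughout assumes that an immobilised protein keeps no memory of earlier conditions. Solution measurements can't establish that, because a molecule held against a foreign material experiences extra forces, and may be trapped in an inactive form under otherwise tolerable conditions.

Your lower buffers reach the region where this matters. On graphite, the cupredoxin's wave is all but gone around pH 3.5, and restoring the starting buffer doesn't restore it. With one loading, every reading after the onset of damage would mix the effect of pH with the film's history, and you wouldn't know where the trustworthy values ended.

We would use the six loadings. Acid can permanently inactivate this protein on the electrode while sparing it in solution, apparently through a structural change in the adsorbed layer, so the working range has to be established for the protein and surface together.

We will secure your pH 4.8 data first, then take each new loading slightly lower than the last. Its closing peak area divided by its opening area, both baseline-subtracted, gives the recovery. Please allow a seventh loading for identical buffer changes at pH 4.8, to measure ordinary handling losses. We will stop where recovery falls clearly below that control and report no midpoints from collapsed waves, so expect fewer than six values.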